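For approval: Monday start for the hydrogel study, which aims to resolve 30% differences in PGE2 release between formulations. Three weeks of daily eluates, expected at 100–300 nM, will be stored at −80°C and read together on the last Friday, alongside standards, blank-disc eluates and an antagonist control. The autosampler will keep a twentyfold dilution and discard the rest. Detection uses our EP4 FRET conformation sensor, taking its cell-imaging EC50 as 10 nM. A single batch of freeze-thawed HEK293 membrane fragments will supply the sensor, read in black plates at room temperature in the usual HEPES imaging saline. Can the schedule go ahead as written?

The plate reader registers a FRET ratio reflecting receptor conformation. Turning that into a 30% difference in PGE2 requires the samples to fall on the responsive part of the binding curve. A twentyfold dilution gives 5–15 nM, which is ideal if the EC50 is 10 nM.

But does that value belong to this preparation? It came from intact cells. Freeze-thawed fragments have lost their membrane potential, ion gradients and cytosolic GTP, all of which can influence agonist affinity at G protein-coupled receptors. Using the same saline restores none of them, and it exposes the receptor's inner face to extracellular salt concentrations. The size and net direction of any shift are uncertain.

Would a shift matter? On a simple binding curve, 10 and 13 nM differ by about 6.5% of the full response when the EC50 is 10 nM. With a tenfold shift either way, that shrinks to roughly 2%. Tighter binding could be handled by diluting further. Weaker binding would call for more concentrated eluate, which the autosampler will have thrown away.

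Other concerns are better covered. Storage at −80°C is reasonable for three weeks, one membrane batch removes batch variation, blank discs reveal optical interference, and the antagonist tests specificity. The standards would reveal a shifted curve too, but only on the last Friday, when every sample has already been diluted. Calibration cannot recover resolution lost by then.

So the risk lies in fixing an irreversible dilution from an EC50 measured under different conditions, and an afternoon's work can settle it.

Approval should depend on one PGE2 titration before collection starts, using a thawed aliquot of the actual membrane batch under the planned plate conditions, with replicates 30% apart across 5–15 nM. If those separate clearly, start Monday as written. If the curve has moved, reset the dilution to put the eluates near the measured EC50 and then start. If no attainable range resolves 30%, postpone until the detection method can.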